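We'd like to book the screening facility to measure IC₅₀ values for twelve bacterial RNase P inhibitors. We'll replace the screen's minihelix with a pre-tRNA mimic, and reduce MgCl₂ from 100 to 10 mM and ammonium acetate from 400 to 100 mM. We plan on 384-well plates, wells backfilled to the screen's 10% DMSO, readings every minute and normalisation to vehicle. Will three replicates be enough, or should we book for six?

The number depends on your signal window, and your layout holds one major component at a fixed, high level while the chemistry around it changes. In large amounts, even a mildly interacting helper can hold a process back. People who image cells in collagen face this with iodixanol, an optical additive that blocks fibril assembly so that the gel never sets.

On your plates that component is DMSO. It would reduce cleavage in every well, and normalisation would rescale what remained to 100%. You would see noisy curves and might blame the dispensing, while extra replicates would do nothing to restore activity.

Although RNase P can remain active in 30% DMSO with a minihelix in high magnesium and salt, its limit with the mimic in your buffer can be about 2%. Please book a pilot at 0, 0.5, 1, 2, 5 and 10%, dividing each initial rate by the rate without solvent. If your top dose needs more DMSO than keeps that ratio near one, send fresh solids for PEG 200 stocks. We'll check solubility and titrate PEG up to 10%. Then we can set replicate numbers from the scatter in the chosen solvent, keeping solvent-free wells on every plate.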